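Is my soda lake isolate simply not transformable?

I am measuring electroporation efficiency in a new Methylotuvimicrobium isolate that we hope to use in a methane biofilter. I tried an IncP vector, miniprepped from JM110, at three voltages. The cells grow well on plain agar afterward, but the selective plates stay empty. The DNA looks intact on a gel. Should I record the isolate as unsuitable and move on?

Calling it untransformable would blame the isolate for what may be a property of your DNA. JM110 lacks Dam and Dcm methylation. Unmethylated plasmid helps in many bacteria, but in M. alcaliphilum it can abolish transformation, as can losing Dcm alone. That species calls for a Dam⁺ Dcm⁺ host.

The evidence is narrow, and relatives differ. M. buryatense can reject Dam⁺ Dcm⁺ DNA yet accept plasmid reisolated from its own cells, so test your isolate directly.

Prepare the same vector in TOP10 (both marks), BL21 (Dam only) and JM110 (neither). Add plasmid recovered from your isolate if you can introduce it by conjugation. Pulse equal amounts at one setting, include a no-DNA control, and repeat about three times. Calculate efficiency as colonies / (micrograms of DNA × fraction plated), and confirm colonies by PCR. Then tune the pulse using the best source.

If everything fails, check for resident plasmids. The native plasmid of M. alcaliphilum appears to hinder IncP vectors even during conjugation, and your isolate could have a similar obstacle.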